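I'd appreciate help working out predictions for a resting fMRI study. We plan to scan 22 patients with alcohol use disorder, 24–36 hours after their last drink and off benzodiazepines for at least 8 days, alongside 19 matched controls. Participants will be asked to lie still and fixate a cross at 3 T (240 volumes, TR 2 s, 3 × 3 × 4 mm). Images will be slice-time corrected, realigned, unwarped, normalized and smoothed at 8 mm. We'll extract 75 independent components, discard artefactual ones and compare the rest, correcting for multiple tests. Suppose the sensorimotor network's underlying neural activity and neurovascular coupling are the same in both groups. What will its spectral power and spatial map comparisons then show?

Equal neural activity and coupling would give equal BOLD measurements only if the non-neural contributions also matched. At 24–36 hours after their last drink, with no benzodiazepine cover, your patients are near the peak of withdrawal, when tremor, restlessness and autonomic arousal are common.

The first concern is therefore head motion. Realignment and unwarping correct position and some distortion, but leave spin-history effects and movement within a volume. Displacements of a few tenths of a millimetre can produce signal changes comparable to resting fluctuations, and a group difference of that size is quite plausible here. The sensorimotor network, close to the top edge of the brain, is well exposed to this.

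The second is breathing and pulse. A TR of 2 s resolves frequencies only up to 0.25 Hz, so cardiac pulsation and faster breathing alias into your spectrum, while variable breathing adds slow fluctuations through CO2. Discarding artefactual components helps with both problems, but some noise remains in the retained components. Multiple-test correction won't remove a systematic bias.

I would expect the patients' sensorimotor spectra to differ despite identical neural activity, most likely with more power above roughly 0.1 Hz and, if spectra are normalized, a smaller share at low frequencies. Spatial maps should look broadly alike, but may show weaker core weights or altered edges in patients. Those differences are less certain to survive correction with 22 and 19 participants, and their direction is harder to predict. Record pulse and breathing, score withdrawal at the scan, and compare framewise displacement between groups. Then check whether any difference survives physiological and motion regression and a motion-matched comparison before calling it neural.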